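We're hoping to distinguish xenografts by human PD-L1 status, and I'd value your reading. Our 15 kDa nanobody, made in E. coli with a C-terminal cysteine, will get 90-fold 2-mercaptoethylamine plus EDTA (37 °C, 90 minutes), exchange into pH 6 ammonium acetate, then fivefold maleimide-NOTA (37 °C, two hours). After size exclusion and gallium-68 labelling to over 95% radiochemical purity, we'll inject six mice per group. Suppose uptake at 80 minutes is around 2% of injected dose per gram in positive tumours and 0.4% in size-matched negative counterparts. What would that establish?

A 15 kDa nanobody clears quickly through the kidneys, so by 80 minutes tumour signal above background should mostly reflect binding. Your size-matched negative tumours estimate that background, including residual blood and nonspecific retention, at about 0.4% per gram.

Could reduction or conjugation have damaged the binding site? 2-Mercaptoethylamine is a mild reductant that frees the exposed terminal cysteine while largely sparing the buried structural disulfide, and the C-terminus places NOTA at the opposite end from the binding loops. Any lost affinity would also push positive tumours towards background, so it could not create a fivefold contrast. That result would itself show that enough binding survived, and 2% per gram is a reasonable uptake for a monovalent nanobody.

With ordinary variation among six mice per group, the separation should be clear. You would have established that the tracer accumulates according to human PD-L1 status and distinguishes positive from negative xenografts in this model, with about fivefold contrast at 80 minutes.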